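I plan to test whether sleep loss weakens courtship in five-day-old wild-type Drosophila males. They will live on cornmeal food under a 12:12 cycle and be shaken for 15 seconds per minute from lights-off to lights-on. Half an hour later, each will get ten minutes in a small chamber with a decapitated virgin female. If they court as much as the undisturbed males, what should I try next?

Look first at how narrowly you are sampling: one length of treatment, read at one point in the daily cycle. A null result from such a design is ambiguous, because the treatment may have been too brief, or the animal's state at that hour may hide its effect.

Your treatment lasts a single night, and your reading falls at dawn. Morning arousal might cover moderate sleep pressure, although nobody has tested that explanation. You could therefore decide that courtship is indifferent to sleep loss when you have only tried a schedule that spares it.

Counting lights-on as ZT0, shaking from ZT12 to ZT0 leaves courtship roughly intact. The same twelve hours moved to ZT16-ZT4 reduce it, and sixteen hours impair it severely. This comparison comes from one laboratory and one strain, so begin with a pilot. Shake 24 males from ZT12 to ZT4 at your present rate, and test them 30 minutes later beside undisturbed males.

Longer shaking also means more mechanical stress, so add a group shaken from ZT20 to ZT4 at 30 seconds per minute. Both groups then receive four hours of actual shaking and finish together. Much stronger courtship after the short window would implicate prolonged sleep loss.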